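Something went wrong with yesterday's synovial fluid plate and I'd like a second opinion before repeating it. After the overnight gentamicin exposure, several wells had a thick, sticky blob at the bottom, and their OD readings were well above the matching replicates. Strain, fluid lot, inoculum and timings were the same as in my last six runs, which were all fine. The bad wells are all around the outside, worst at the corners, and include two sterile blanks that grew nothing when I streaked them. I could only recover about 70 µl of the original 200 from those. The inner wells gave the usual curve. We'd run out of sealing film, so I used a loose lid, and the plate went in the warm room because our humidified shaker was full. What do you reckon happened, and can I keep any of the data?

This is almost certainly evaporation. A loose lid in a dry warm room lets the outer wells lose water fastest, especially at the corners. Going from 200 to about 70 µl concentrates everything nearly threefold, which would turn the hyaluronan and protein into a sticky gel and raise the OD. Your sterile blanks settle it, because they did the same thing without any bacteria.

Discard the whole outer ring, including wells that look normal, and record that you excluded it by position. Blank subtraction won't rescue those readings, since the gentamicin, salts and nutrients all became more concentrated during the exposure.

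The inner wells are probably usable. If you still have the plate, compare volumes in a few wells from the second ring and the centre, using a freshly dispensed 200 µl as a reference because synovial fluid never pipettes back completely. If they are within about 10%, and you have inner growth controls and blanks that match your previous six runs, keep the curve with the deviation noted. If the second ring is low too, or dropping the edge removes your controls or the ends of the dilution series, treat the run as supporting data and use the repeat for reported values.

For the repeat, go back to sealing film and the humidified shaker. If the layout allows, fill the perimeter with 200 µl of sterile water or PBS and keep all samples and controls in the inner 60 wells. If you're stuck with the warm room, tape the lid on and put the plate in a closed, prewarmed box with wet paper towels, away from the fan and shaking at your usual speed if possible.

Weigh the plate before and after incubation for an easy check on the new setup. Each milligram lost is a microlitre of water, so you'll know whether it has dried before you read it.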